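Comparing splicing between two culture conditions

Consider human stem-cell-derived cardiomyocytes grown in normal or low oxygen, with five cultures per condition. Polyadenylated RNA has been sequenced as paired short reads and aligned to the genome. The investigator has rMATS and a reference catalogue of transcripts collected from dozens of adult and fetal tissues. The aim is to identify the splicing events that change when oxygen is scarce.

Most analysts would load the whole catalogue and rely on a stringent P threshold. However, rMATS derives its comparisons from annotated transcripts, including those the cells do not express. Such additions can substantially enlarge the significant set with both true events and nonexistent structures. Reads borrowed from overlapping expressed isoforms are the likely, though untested, cause. Stringency removes only some false calls, because changing counts do not prove that two paths exist.

The essential remedy is to verify each path separately. Analyse one set of alignments twice, with the full catalogue and with isoforms supported at either oxygen level. Match events by position, regardless of path labels, and flag those exclusive to the full catalogue. Accept an event when long reads or independent tissue evidence support both entire paths. Otherwise, require split reads over every defining junction in the pooled conditions, which means three junctions for a cassette exon.

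For each annotation, calculate unsupported significant calls divided by all significant calls across several count thresholds. The size of the problem must be measured locally, and important events still require RT-PCR.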